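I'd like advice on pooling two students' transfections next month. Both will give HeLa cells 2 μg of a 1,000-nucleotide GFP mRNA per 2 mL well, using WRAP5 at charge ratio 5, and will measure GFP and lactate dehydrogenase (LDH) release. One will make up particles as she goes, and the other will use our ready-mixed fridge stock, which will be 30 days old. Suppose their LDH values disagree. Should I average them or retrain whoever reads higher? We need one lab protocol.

Fresh and stored WRAP5 particles give different LDH readings at this dose. Fresh ones cause roughly 20% release or more, reaching the toxicity cutoff, while those kept mixed at 4 °C for 30 or 90 days cause very little and still express. Your students could therefore disagree with faultless technique, and an average would blend two treatments.

Make fresh 1 μg per well the shared protocol. It is nontoxic, although expression may be lower than at 2 μg. Storage is workable but not proven better than this reduction, so if you want to keep a fridge stock, have one student test it as follows.

1. Prepare two independent batches with 3 nmol (6.3 μg) of peptide per microgram of mRNA. Bring each component to the same volume in 5% glucose and pipette mRNA into peptide, finishing at 10 μg/mL mRNA. Let them stand for 30 minutes.
2. Store them at 4 °C for 30 days, since a single day does not remove the toxicity. Keep some of the same mRNA at −80 °C and peptide at 4 °C.
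3. Plate 220,000 cells per well in six-well plates 24 hours before the test.
4. On the day, mix the reserved stocks at 5 and 10 μg/mL mRNA. Give each plate fresh 1 μg, fresh 2 μg, aged 2 μg, an untreated well and a well for lysis with 0.1% Triton.
5. Deliver 200 μL of particles into 1,600 μL of serum-free DMEM, because serum present during uptake reduces expression. After four hours, add 200 μL of fetal bovine serum.
6. After another 20 hours, run the GFP samples on one blot and calculate percent toxicity as 100 × (treated − untreated) ÷ (lysed − untreated).

If fresh 2 μg comes out nontoxic, there is no reason to age anything. If it is toxic, keep the fridge stock only when both batches stay below 20% and give more GFP than fresh 1 μg. In every other case, have both students mix on the day and use 1 μg.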